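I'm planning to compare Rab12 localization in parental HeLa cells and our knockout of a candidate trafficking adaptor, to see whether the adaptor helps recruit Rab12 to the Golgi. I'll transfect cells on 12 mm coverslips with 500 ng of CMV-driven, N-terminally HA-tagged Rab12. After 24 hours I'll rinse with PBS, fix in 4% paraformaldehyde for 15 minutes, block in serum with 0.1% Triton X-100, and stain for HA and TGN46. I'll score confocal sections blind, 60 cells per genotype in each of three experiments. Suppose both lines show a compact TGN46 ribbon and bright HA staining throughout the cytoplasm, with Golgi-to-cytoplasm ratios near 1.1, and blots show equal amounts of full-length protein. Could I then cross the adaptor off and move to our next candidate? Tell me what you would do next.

A ratio of 1.1 in parental cells leaves almost nothing for the knockout to lose. Complete failure of recruitment would move it only to about 1.0, and Golgi geometry alone could produce a difference that small. Scoring 180 cells per genotype improves precision, but doesn't establish that I'm measuring recruitment.

The compact TGN46 ribbon argues against a disrupted Golgi or failed fixation. The blots exclude gross degradation and unequal expression, and an N-terminal tag leaves the prenylation site intact. But full-length protein needn't be prenylated or membrane bound.

Could soluble Rab12 hide a real difference? Suppose, for illustration, that normal expression gives two units of Golgi-bound signal over one of cytoplasmic background, a ratio of 3. If Golgi sites saturate while background rises twentyfold, I get 22 over 20, or 1.1. CMV expression from 500 ng on a small coverslip could plausibly do that, particularly if it outruns prenylation. Fixing before permeabilizing retains the soluble pool, and Triton afterward won't remove it. My estimate assumes there is a Golgi pool, though, and Rab12 might instead sit mainly on dispersed endosomes in these cells. I need to distinguish those possibilities before testing any candidate this way.

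Less DNA might help, but transient expression would still vary widely between cells. Releasing cytosol before fixation tests masking directly, and removing 95% of the background in my example would restore the ratio to 3.

I'm confident that this result couldn't eliminate the adaptor, and moderately confident that masking explains it. I would keep the candidate and pilot a brief extraction on parental cells, about 0.05% saponin for 30 to 60 seconds in a cytosol-like buffer before fixation, checking that TGN46 stays intact. I would include a coverslip with roughly tenfold less Rab12 plasmid, since excess protein could also bypass an adaptor. Only once parental cells show clear Golgi enrichment would I repeat the knockout comparison.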